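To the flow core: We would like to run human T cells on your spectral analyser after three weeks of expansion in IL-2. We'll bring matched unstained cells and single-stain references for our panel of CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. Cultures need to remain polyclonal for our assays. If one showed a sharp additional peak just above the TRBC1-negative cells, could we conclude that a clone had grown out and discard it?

Thanks for the details. Autofluorescence from activated cells is the familiar concern, and your matched unstained controls let us account for it.

We are less comfortable with inferring common descent from an in-between level of one stain. A reagent that recognises one of two variants sorts cells usefully when they are plainly positive or negative. Between those levels, it cannot distinguish a uniform population from a mixture that happens to stain similarly.

Your extra peak would fall in that gap. In clinical samples, TRBC1 staining without TRBC2 often gives artefactual dim subsets, even in benign material. Whether expanded cultures on our instrument behave likewise needs testing, and because the cause is unknown, good unmixing is no guarantee. If they do, you would throw away three weeks' work over an outgrowth that never happened.

Please log such a peak as indeterminate and keep the culture, since dim TRBC1 alone neither proves nor rules out a clone. Bring a TRBC2 antibody for the same tube, its reference control, and some unexpanded cells from each donor. We will remove γδ events, identify suspect populations using the remaining markers, and record at least 200 events in each. The starting cells should give two distinct isoform populations and help us check the customary cutoff of over 85% for one isoform. If no other marker picks out the suspect cells, use Vβ analysis or TCR gene rearrangement testing before deciding to discard anything.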